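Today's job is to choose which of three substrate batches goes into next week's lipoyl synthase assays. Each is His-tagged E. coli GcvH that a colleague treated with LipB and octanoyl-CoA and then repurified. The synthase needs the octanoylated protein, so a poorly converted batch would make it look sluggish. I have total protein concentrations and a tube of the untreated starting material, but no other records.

My choice depends on how much apo protein remains. Mass alone says an SDS gel cannot show 126 Da, but this small acidic protein migrates anomalously and runs visibly faster once octanoylated. I will put a sample of each batch into SDS loading buffer and run 12% SDS-PAGE, including untreated protein and a treated-plus-untreated mixture to check separation. The lower band is the substrate I want, so I will favor the batch with the largest lower / (upper + lower). That ranking is uncalibrated, so I will verify my choice by intact mass.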